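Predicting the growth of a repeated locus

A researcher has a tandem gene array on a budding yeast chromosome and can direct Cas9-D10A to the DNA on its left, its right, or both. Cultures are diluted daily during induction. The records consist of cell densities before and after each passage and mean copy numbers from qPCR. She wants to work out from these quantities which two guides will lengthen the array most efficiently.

Begin with one nick. A replication fork breaks there, and restarting out of register can add repeats. Opportunities accumulate with cell divisions, so define G = Σ log2(final density / initial density) over passages, and r = (final copies − initial copies) / G.

If the flanks acted independently, then r(pair) = r(left) + r(right), and the strongest two guides would win. However, both nicks act on the same array, and repair at one end need not be independent of breakage at the other. We therefore write r(pair) = S × [r(left) + r(right)].

Two strong guides can give S below one, even near zero. A strong guide with a moderate partner can give roughly two to three, and an almost inactive partner can also help substantially. Maximizing the bracket therefore need not maximize the product.

It follows that she should measure solo rates at the actual sites, fix one strong guide, and try opposite-flank partners at a third to half its rate and below. The mechanism is unsettled and examples are few, so she must measure each pair in triplicate, with a no-guide control, and select the highest r(pair).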